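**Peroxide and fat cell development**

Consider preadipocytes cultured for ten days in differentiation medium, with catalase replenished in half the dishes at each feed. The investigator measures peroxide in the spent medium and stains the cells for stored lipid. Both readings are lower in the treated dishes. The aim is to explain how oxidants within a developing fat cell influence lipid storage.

Inferring an internal oxidant shortage assumes that production stayed constant for ten days. Yet prolonged external scavenging can raise the intracellular signal in dendritic cells. Evidence is limited, and preadipocytes need their own test. Pair the medium assay with CellROX staining, dividing treated by untreated median fluorescence after subtracting each background. Then culture both groups with and without an intracellular antioxidant, such as MitoQ, at a tolerated dose that lowers staining. If this reverses catalase's effect on lipid storage, excess oxidant is implicated. If it imitates or strengthens the effect, shortage is more plausible.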